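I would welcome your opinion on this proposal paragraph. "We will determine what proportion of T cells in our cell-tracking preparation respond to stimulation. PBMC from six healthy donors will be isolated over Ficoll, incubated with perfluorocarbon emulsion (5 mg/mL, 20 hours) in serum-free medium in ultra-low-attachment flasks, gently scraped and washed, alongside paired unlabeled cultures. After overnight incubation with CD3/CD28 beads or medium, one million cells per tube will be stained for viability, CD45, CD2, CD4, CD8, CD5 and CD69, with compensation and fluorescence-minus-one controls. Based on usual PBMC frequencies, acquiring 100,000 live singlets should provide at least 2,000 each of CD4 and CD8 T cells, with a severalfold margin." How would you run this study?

Your event budget looks comfortable. At usual frequencies, 100,000 live PBMC would include very roughly 25,000 to 50,000 CD4 and 10,000 to 25,000 CD8 T cells. What matters more is whether the T cells reaching that gate represent those you cultured.

Losses during labelling should mostly affect monocytes, which adhere and take up the most emulsion. Low-attachment flasks and scraping limit this, and the paired unlabelled cultures should expose toxicity. Perfluorocarbon is dense, so loaded cells should pellet during washing. Identifying T cells through CD2 and CD5 sensibly avoids CD3, which the beads can mask or downregulate, and CD69 suits overnight stimulation.

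Harvesting after stimulation is more troublesome, because the beads hold on to the very cells that are responding. If you remove the beads magnetically, attached T cells leave with them. If you leave them in, bead-bound cells and activated clusters can fall outside the scatter and singlet gates. Either route enriches the remainder for cells that never engaged a bead, lowering the apparent responding fraction. You could still collect 100,000 singlets and easily exceed 2,000 per subset. Fluorescence-minus-one controls would not show the loss, and labelled and unlabelled cultures could agree because both suffer it.

I would keep the design and add two precautions. First, pipette thoroughly to release cells before any magnet step, then rinse the beads and pool the released cells, handling the medium controls identically. Second, with the first donor, use counting beads to compare absolute CD4 and CD8 recovery in the final gate between stimulated and medium cultures, inspecting the bead fraction for any missing cells. Little division occurs overnight, so a substantial shortfall would signal loss or death, and the percentage should then be reported as applying only to recovered cells. I am confident about the event numbers and fairly sure selective loss is a real risk, though its size is uncertain.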